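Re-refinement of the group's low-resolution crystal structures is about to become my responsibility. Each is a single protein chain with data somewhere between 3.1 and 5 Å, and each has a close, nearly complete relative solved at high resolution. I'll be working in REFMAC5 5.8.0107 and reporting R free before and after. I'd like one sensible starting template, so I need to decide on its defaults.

The default I must get right is MAKE HYDROGEN NO. Riding hydrogens sound harmless, having no parameters of their own, but in this program, for single chains at these resolutions, they usually push R free up by roughly half a point. I can also skip weight scans, because automatic weighting usually edges out a hand-picked value. Consecutive homologue and jelly-body runs come first more often than a combined run or either alone. My template will therefore have no hydrogens, automatic weights, 40 homologue-restrained cycles, and a separate 20-cycle jelly-body job with external restraints off.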